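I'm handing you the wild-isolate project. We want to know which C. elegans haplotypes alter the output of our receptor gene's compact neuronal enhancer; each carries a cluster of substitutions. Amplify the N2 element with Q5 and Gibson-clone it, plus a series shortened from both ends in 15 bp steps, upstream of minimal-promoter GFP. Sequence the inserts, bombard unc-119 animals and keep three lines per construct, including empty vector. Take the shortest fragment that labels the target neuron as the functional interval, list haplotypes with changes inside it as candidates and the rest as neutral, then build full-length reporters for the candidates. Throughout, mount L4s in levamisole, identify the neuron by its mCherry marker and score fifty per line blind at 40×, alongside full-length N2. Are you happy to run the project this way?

A haplotype's effect can reach the final results only if that haplotype is built into a reporter, which makes the selection step as important as the scoring. The surrounding methods raise few concerns. Sequencing catches amplification and assembly errors, empty vector reveals background expression, and mCherry identifies the neuron even when GFP is absent. Brief levamisole exposure is unlikely to alter GFP that has already accumulated.

The deletion series, however, finds the smallest piece of N2 sequence sufficient for visible labelling. The discarded flanks may still contain sites that raise expression, restrain it or prevent it in other cells. A fragment could lose much of its normal output and still label the neuron, particularly if bombardment supplies several copies. Haplotypes affecting those flanks would then be called neutral without ever being tested.

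Deletion also asks a different question from substitution. A wild allele can create a repressor or activator site in sequence that does nothing in N2, and no truncation of N2 can reveal that. Clustered substitutions could also disable several partly redundant sites together. The 15 bp spacing sharpens the boundaries but solves neither problem. The later full-length reporters can remove false candidates, but cannot recover haplotypes already excluded, so the project could appear to validate well while missing real effects.

Effects could be lost again at the readout. Bombarded lines differ in copy number and insertion site, and fifty animals from one line all share that line's bias. Three lines may reveal complete loss of expression, but could easily conceal a moderate change.

The project should therefore proceed with two changes. First, test every distinct haplotype as a full-length reporter against N2, using the deletions only to interpret the results. Second, make that comparison by measuring GFP intensity from single-copy insertions at one defined site. It is very likely that the shortest fragment is an unsafe basis for declaring neutrality, although the number of haplotypes it would misclassify cannot be predicted.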